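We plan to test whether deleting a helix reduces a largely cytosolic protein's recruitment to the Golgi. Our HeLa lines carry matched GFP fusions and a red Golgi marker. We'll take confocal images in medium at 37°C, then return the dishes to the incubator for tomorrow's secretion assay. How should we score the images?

Inferring location from pictures can go wrong when preparation changes some signals more than others, much as resin embedding can remove collagen's X-ray peaks from muscle while leaving filament peaks. For proteins like yours, fixation and permeabilization can hide a defect, probably by extracting free protein, or erase real targeting. This varies among labs, which is why fixed results need checking live.

Both errors require chemical processing, and your cells will be intact and growing throughout. Their cytosolic pool stays in the picture.

Score the images in the ordinary way. Subtract background, outline the Golgi from the red channel, and divide GFP there by whole-cell GFP. Compare deletion and wild type using 20–30 cells each across independent experiments.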